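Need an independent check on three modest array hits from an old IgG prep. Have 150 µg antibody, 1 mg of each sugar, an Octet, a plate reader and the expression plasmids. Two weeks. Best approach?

Transfect today and test fresh antibody alongside the old prep on the Octet. Aggregated or damaged IgG is a common source of modest array hits, especially after freezing in plain buffer, and can look normal by SEC, so a new batch makes the check properly independent. A 30 to 50 mL transient culture, harvested at day five or six and purified on protein A, should give plenty. Neutralize the eluate immediately and keep it at 4 °C, since acid or freezing could recreate the same false binding. Add trehalose to 0.2 M to any surplus you freeze.

Meanwhile, set up the assay with the old prep, spun hard first. Load biotinylated sugars on streptavidin tips at about 1 µg/mL. If yours are unlabeled, order biotinylated versions now or label a portion with biotin hydrazide, bearing in mind that this can alter the reducing end. Free sugars are generally too small to read reliably over captured IgG.

Use PBS with 0.1% BSA and 0.02% Tween, with an unrelated sugar and an isotype control as negatives. Start at 500 nM IgG, which takes 15 µg per 200 µL well, and reuse that well across the sugars. In week two, titrate the fresh prep from about 2 µM downward, then compete with 1 to 5 mM free sugar in the smallest workable volume.

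If the Octet signals are marginal, use a streptavidin plate ELISA with antibody precomplexed to the secondary, which better preserves weak binding. Trust hits that titrate with fresh antibody and are specifically competed. Those seen only with the old prep are probably artifacts.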